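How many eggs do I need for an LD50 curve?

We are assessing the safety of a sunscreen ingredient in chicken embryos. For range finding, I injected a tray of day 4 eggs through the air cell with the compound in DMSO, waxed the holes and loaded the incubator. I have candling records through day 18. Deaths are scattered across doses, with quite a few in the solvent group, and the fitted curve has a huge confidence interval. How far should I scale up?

Fix the handling before ordering more eggs. If you waxed after injecting the whole tray, the first eggs probably stood blunt end up for several minutes. That wait alone is reported to kill some early embryos, probably because they ride on top of the yolk, right under the solvent. If you also worked in dose order, waiting time is confounded with dose, and extra replication will not remove the bias from your LD50.

Repeat the range finding this way:

1. Randomise viable eggs and mix the doses throughout the running order.
2. Set out solutions, labels, melted wax and a rack that holds eggs sideways.
3. Deliver 20 µl onto the intact inner membrane, seal, and put that egg on its side immediately. Only then reach for the next.
4. Continue incubation horizontally, in random positions.

The size of the upright penalty has not been established, so first compare DMSO alone with untouched eggs. If solvent losses far exceed about one in ten by day 18, examine delays and membrane punctures, then reduce the volume. Calculate your sample size from the new baseline and slope.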